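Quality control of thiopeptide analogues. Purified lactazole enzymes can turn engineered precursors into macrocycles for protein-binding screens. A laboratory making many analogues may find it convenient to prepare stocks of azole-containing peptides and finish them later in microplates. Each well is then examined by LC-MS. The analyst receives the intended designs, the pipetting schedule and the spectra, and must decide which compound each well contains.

A macrocycle's mass reflects the dehydrations completed before ring closure, so the design alone cannot predict it. If dehydration finishes before macrocyclase is added, expect an 18.011 Da loss at every free serine, even with azoles preinstalled, and consider threonines. Wild-type lactazole precursor then loses five waters and yields a product 18 Da light. Supplying dehydratase and macrocyclase together after the azoles instead yields one 18 Da heavy.

Extract each intended mass and one water on either side. Analogues can behave differently, so compare both schedules with a reaction containing all enzymes from the beginning.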